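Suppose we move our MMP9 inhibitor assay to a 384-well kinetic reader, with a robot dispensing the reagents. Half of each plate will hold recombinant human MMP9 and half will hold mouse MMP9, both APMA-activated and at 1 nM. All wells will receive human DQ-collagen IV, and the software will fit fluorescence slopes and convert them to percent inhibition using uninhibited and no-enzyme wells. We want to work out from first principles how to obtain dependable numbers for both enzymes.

Begin with how the signal arises. Dyes on a DQ substrate quench one another until cleavage separates them. While the rate is linear and proportional to enzyme dose, a well's slope is

S = B + a × E × f.

Here B is the blank slope, E is enzyme concentration, and f is the fraction of activity left by the inhibitor. The factor a is the signal rate per unit of enzyme for this particular preparation, substrate and reader.

1. Without inhibitor, f = 1, so the control slope is U = B + a × E.
2. Subtracting the blank gives S − B = a × E × f and U − B = a × E.
3. Dividing gives f = (S − B) / (U − B).
4. Percent inhibition is therefore 100 × [1 − (S − B) / (U − B)].
5. An error of size e in S shifts the answer by 100 × e / (U − B) percentage points. When U − B is no larger than the noise, the answer is meaningless, although the software will still print one.

Everything thus depends on U clearly exceeding B. Human MMP9 at 1 nM meets that condition on human DQ-collagen IV. For mouse MMP9 at that dose, expect no usable signal, a point known from laboratory experience and so far unexplained. Half of the planned plate would lack a usable denominator.

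Since a belongs to a preparation and substrate together, an undetectable value on collagen IV does not show that the enzyme is dead. The same mouse preparation can cleave DQ-gelatin or a fluorogenic peptide, and either supplies the required denominator.

Load the robot with the QXL 520/5-FAM peptide at a final 20 µM for both halves. Start with 0.15 nM mouse and 0.06 nM human MMP9, and record linear slopes at 37°C and 494/521 nm. Have the software require U to stand clearly above B for each enzyme, then calculate inhibition from step 4.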